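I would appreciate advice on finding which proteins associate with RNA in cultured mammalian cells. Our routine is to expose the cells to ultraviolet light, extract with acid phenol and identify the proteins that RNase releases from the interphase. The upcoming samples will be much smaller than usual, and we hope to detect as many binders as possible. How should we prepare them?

For small samples, crosslink with formaldehyde, because UV leaves much of the bound protein unrecovered. Apply 0.1% in PBS at room temperature for 10 minutes, add glycine to 125 mM for 5 minutes, and proceed with your routine. At this gentle dose, recovery rises substantially and still depends on RNase, while abundant non-binders such as actin and histone H3 stay out. Confirm that on a control blot, as proteome-wide purity is unproven. Indirect partners can come along, so follow up key discoveries with UV when you need to show direct binding.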